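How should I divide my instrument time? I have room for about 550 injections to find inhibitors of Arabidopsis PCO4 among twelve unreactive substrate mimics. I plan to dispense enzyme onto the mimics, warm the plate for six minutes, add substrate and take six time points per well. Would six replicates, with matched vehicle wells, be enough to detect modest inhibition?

Your warming step also gives the enzyme time with a substrate lookalike that it cannot process. If such contact leaves an enzyme altered, every replicate inherits the same bias, and averaging will not remove it.

PCO4 treated like this can work several times faster than its vehicle control, probably because an activated conformation persists. Six replicates could give you a very precise report that an inhibitor is an activator.

Spend the injections on two arrangements in triplicate. In the primary one, premix mimic with substrate so that they reach the enzyme together. In the second, keep your preincubation. Twelve mimics plus vehicle and an unrelated peptide, in two orders with three replicates and six time points, take 504 injections. Normalise each order to its own vehicle and never pool them. Call hits where simultaneous addition lowers the rate by more than the control scatter, and use the spare injections to repeat borderline cases in that order.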